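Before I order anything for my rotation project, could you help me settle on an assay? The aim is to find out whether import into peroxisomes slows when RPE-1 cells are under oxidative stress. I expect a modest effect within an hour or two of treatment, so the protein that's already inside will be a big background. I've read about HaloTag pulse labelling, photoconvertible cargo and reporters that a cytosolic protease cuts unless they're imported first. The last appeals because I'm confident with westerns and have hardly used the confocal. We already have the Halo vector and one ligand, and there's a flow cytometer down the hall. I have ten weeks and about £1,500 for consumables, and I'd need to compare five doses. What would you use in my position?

I'd use HaloTag with a blocking step, read by flow. It hides the old protein, whereas a protease reporter retains that background and could take most of your ten weeks to build. You'd probably need the confocal for it anyway: at least in yeast, the protease seems to ride in on its substrate and keep cutting, so a western can hide differences in import.

Make a stable, low-expressing Halo-PTS1 pool. Block with a nonfluorescent ligand, such as inexpensive 7-bromoheptanol (about 10 µM, one hour), wash well, then treat for two hours with fluorescent ligand present. Split each sample and release the cytosol from half with digitonin, starting around 25 µg/ml. Compare retained with total fluorescence, since stress also slows translation.

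Buy the blocker, digitonin and, unless yours is already cell-permeable and fluorescent, a suitable ligand. Pilot first with untargeted Halo, which should wash out, then run all five doses on three separate days.

If flow is noisy, scan the released and retained fractions on a fluorescent gel.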